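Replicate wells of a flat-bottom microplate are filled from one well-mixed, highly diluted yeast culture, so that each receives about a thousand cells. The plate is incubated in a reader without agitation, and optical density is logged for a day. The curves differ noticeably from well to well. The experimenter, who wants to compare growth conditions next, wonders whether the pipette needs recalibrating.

Question 1. Why can the curves disagree when the sampling error, 1/√1000, is only about 3%?

That figure covers cell number alone. Yeast settle and reproduce in place, so a thin inoculum becomes a patchwork of microcolonies. Because the instrument samples only some of the floor, equal populations arranged differently give different readings.

Question 2. What should be checked before the pipette?

Look at the well bottoms. Separate colonies show that more cells are needed. Heaps at the center and edges call for more liquid or less frequent reading, while a bare center calls for gentler, more complete mixing.

Question 3. How should the next plate be prepared?

Seed enough log-phase cells to form a continuous lawn, beginning near a spectrophotometer OD600 of 0.01 in 200 µL. Measure every 15–30 minutes and leave shaking off, as it can cause clumping. These values are not proven for every setup, so test a range of densities with four or more wells each. Use the lowest at which the lawn is even and the curves agree.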